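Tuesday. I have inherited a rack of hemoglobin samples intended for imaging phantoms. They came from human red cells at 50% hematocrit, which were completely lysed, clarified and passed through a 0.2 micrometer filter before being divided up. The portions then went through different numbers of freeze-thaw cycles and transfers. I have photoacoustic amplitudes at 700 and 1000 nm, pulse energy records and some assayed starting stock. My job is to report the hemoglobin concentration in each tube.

I will build an ordinary concentration curve from the assayed stock and read the tubes against it. That requires standards and samples to give the same signal per unit of hemoglobin, so I should consider whether they do.

Freezing and thawing would worry me if these were concentrated cell suspensions. There, breaking cells lowers near-infrared amplitude even when no hemoglobin leaves the tube, and apparent hemoglobin follows intact-cell hematocrit. But this material was fully lysed and filtered before it was divided. No tube had any cells left to break, and the stock is in the same state. The usual concentration reading applies.

First, I will dilute the stock in the same buffer to make a series covering the expected range, including undiluted stock and a buffer blank.

Second, I will measure that series with the holder, transducer position and temperature used for the samples. Rereading one sample will tell me whether the setup has shifted. Every peak-to-peak amplitude gets divided by incident fluence and receiver gain.

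Third, I will solve P = εHb·a + εHbO2·b at 700 and 1000 nm, using tabulated extinction coefficients for deoxygenated and oxygenated hemoglobin. Taking T = a + b keeps differences in oxygenation from being mistaken for differences in concentration.

Fourth, I will plot T against the known concentrations, inspect the fit for linearity and use it to convert each sample's T. Repeat readings will give me the uncertainty.

Finally, I will check a few tubes on the spectrophotometer, as I would for any stored hemoglobin. This confirms the concentrations and shows whether there is methemoglobin, which my two-component calculation leaves out.

If those routine checks pass, a tube that reads low contains less hemoglobin per milliliter, and I will report it that way, with no adjustment for cell breakage.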